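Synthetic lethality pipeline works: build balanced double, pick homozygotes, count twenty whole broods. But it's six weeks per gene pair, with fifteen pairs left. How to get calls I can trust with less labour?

I'd screen all fifteen pairs with a short assay and save the full pipeline for the hits. Most of the six weeks is probably strain building, so avoiding crosses saves time, while counting less saves your hands.

Where one partner responds well to RNAi, feed it to the other mutant and to wild type, with empty vector for both and a known lethal pair as a positive control. That gives an answer in a week or two. Strong hits are informative, but negatives may just be incomplete knockdown, so any pair you need to exclude still needs a real double.

For those, run crosses in staggered batches of about five. If pairs share a gene, use its balanced strain as the common parent, or knock out each partner by CRISPR directly in that strain, which is especially good for linked genes. If both singles are viable and fertile, you only need to balance one mutation and can keep the other homozygous. For him-6 with mus-81 or slx-1, balance the nuclease over hT2, since doubles from him-6/nT1 mothers can look completely lethal when they aren't.

Then replace twenty whole broods with eight to ten mothers, singled as L4s and allowed to lay for six to eight hours starting the next day. Count eggs on removing the mother and unhatched eggs 24 hours later, with both singles and wild type alongside. Repeat on a second day, and treat the mother as the replicate. First check this against your existing data for one lethal and one negative pair, since a short window can miss age effects.

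Set the calling rule beforehand, comparing the double with the product of the singles' viabilities. For example, call a hit below a quarter of expected, call no strong interaction above three quarters, and give anything between, or inconsistent across days, ten whole broods. Confirm the hits you'll publish with an independent isolate or allele. Where nothing hatches, make that confirmation with a different balancer, preferably over the other locus, or genotype doubles from unbalanced heterozygotes. It's unclear how often the parental balancer matters, but more broods from the same stock can't reveal it.

Look at the plates again three days later and note egg numbers too, because hatching alone misses larval arrest and sterility.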